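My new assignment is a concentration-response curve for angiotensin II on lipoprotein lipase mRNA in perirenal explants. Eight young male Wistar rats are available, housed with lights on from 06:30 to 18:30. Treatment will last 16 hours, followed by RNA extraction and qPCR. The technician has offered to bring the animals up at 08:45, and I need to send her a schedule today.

The hour of dissection is the first thing to fix, and I will ask for 12:30, six hours after lights-on. It is tempting to think that rats that ate all night are ready by morning. However, their fat does not show this suppression at lights-on or mid-dark, whereas it does six and twelve hours into the day. The likely explanation is that phospholipase C β4, which passes the signal along, builds up hours after feeding. An 08:45 harvest is untested and could flatten my whole curve.

Fasting also removes the response, so chow and water must travel with the animals. I will start the first rat at 12:30, take the others straight afterward, and log each time. Every rat will supply vehicle and all concentrations, including 1 µM as a reference, with identical preincubation.

This window rests on sparse evidence, so I will request pilot animals to compare 06:30 with 12:30. I will also freeze fat at dissection, which lets me check phospholipase C β4 protein if nothing happens.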